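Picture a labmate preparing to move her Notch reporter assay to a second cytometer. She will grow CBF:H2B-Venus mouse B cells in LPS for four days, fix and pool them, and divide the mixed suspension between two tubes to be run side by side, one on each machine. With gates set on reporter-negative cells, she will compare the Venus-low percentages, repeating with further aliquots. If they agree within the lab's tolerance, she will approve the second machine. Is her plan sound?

Both tubes come from one fixed suspension, and that settles the review. They contain the same mixture of generations and differentiation stages, and the cells can no longer divide, differentiate or make Venus.

A Venus-low percentage from this mouse needs care when it is used to infer which cells lack Notch signaling. In LPS culture, cells further toward the plasma cell state are more often dim at equal division number, and about half of fresh marginal zone B cells are dim despite high Hes1. A biological comparison therefore normally requires matched divisions and stages, together with an endogenous target.

Her question is only whether two instruments count the same dim cells alike. Whatever made a cell dim in the culture, such cells are equally represented in both tubes, so a difference beyond sampling variation belongs to the measurement. A division dye, CD138 or Hes1 would add nothing to that decision.

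She should run the aliquots as planned, compare the overall Venus-low percentages directly, and approve the second cytometer on agreement within the usual tolerance.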